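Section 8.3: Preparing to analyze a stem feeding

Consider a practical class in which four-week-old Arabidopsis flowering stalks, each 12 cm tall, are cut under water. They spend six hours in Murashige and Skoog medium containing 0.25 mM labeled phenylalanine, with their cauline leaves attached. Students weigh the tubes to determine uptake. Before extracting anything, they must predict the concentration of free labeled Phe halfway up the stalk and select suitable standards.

A reasonable prediction is a few nanomoles per gram fresh weight. Near this dose, the lowest 2 cm holds several tens of nmol/g, and the tissue above holds roughly a twentieth to a thirtieth as much. Endogenous Phe shows no such decline. The likely explanation is that the base, rich in lignin-pathway enzymes, consumes incoming precursor before it travels far.

Multiplying absorbed volume by feed concentration gives the total label admitted. Students often deduct ordinary lignin synthesis and divide the rest by stalk mass, which can overshoot by two orders of magnitude. Extra Phe appears to accelerate lignification, and label missing from a budget need not remain free or even remain in the stem.

To make the measurement, rinse the stalks, divide them into successive 2 cm lengths, and quantify both forms of Phe. Center the midstem standards on the basal labeled value divided by twenty, spanning approximately 0.2–100 nmol/g. Treat the first extracts as a pilot, because this guide comes from a narrow range of ages, doses and feeding times.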